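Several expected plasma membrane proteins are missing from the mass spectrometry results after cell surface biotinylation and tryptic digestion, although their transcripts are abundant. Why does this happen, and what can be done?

The likeliest reason is that these proteins yield few detectable tryptic peptides, particularly if they span the membrane many times. Transmembrane segments have few lysines and arginines, giving long, hydrophobic fragments, and biotinylation blocks cleavage at labeled lysines. Poor labeling, poor extraction and low surface abundance also contribute.

Start with an in silico digest, looking for unique peptides of about 7 to 25 residues, and check the predicted structures for exposed extracellular lysines, since those that are buried, close to the membrane or salt-bridged may not label. Then blot the input, insoluble pellet, unbound and bead fractions for two or three missing proteins, alongside a control such as transferrin receptor.

- If the protein reaches the beads, improve digestion and identification. Use Lys-C and trypsin in 1% sodium deoxycholate, removing the detergent before analysis, and run a parallel chymotrypsin digest. Include the reagent's lysine modification in the search and allow three missed cleavages, which is worth trying on the existing data first.
- If it stays unbound while the control is captured, it probably lacks accessible lysines or is intracellular. Labeling glycans with mild periodate and aminooxy-biotin bypasses the lysine requirement, while staining intact cells tests its location. Without an antibody to an extracellular epitope, quantify confocal colocalization with a plasma membrane marker and confirm by fractionation.
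- If it stays in the pellet, extract with 1 to 2% SDS and dilute to about 0.2% before capture. Avoid boiling, which aggregates many multipass proteins.
- If a validated antibody finds none in whole cells, there may be little protein to recover, since transcript levels predict surface abundance poorly. Label adherent cells on the dish, because harvesting with trypsin can itself remove extracellular domains.

For the next run, I would use roughly 10 to 20 million cells per replicate, include an unlabeled control, and split the captured material between the two digests. PNGase F treatment recovers peptides hidden by N-glycans, provided the search allows asparagine deamidation.

If only a few proteins matter, targeted parallel reaction monitoring or flow cytometry is more sensitive than another discovery run. Absence from the list alone does not establish absence from the surface.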